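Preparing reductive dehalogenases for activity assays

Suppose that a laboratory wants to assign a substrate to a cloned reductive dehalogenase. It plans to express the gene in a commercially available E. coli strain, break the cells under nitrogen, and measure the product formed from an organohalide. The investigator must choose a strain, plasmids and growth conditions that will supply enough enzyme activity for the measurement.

The host deserves attention first, since the customary BL21(DE3) can deliver little activity. The chloroform dehalogenase TmrA, expressed from a trc promoter, yields severalfold more product in DH5α lysates, and DH5α performs well even with only its native B12 uptake.

Begin with the codon-optimized, His-tagged gene in pTrcHisA, and introduce it into DH5α together with pRSFDuet-BtuCEDFB. This nominally T7-driven uptake plasmid looks useless in a strain without T7 polymerase, but it approximately doubles both the cobalt loading and the activity of TmrA.

Grow the cells aerobically at 37 °C in Terrific Broth containing 50 µg/mL each of ampicillin and kanamycin. Supplement with 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, chill the culture, seal it and give it an hour's nitrogen purge. Add cysteine, ammonium ferric citrate and 1 mM IPTG, shake for 12 hours at 15 °C, and keep all subsequent handling anoxic.

Other dehalogenases may rank the hosts differently. For each new enzyme, therefore, assay both strains with and without the helper, using equal cell masses, early and overnight samples, and a TmrA control. Carry the most productive combination into large cultures.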